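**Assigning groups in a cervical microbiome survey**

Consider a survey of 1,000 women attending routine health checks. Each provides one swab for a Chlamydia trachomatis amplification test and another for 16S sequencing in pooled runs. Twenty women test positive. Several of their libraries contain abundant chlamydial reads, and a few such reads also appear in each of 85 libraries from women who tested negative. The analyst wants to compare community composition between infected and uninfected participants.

Begin by calculating how many infections the diagnostic could plausibly have missed. The infected fraction among negatives is p(1−Se)/[p(1−Se)+(1−p)Sp], in which p denotes prevalence, Se clinical sensitivity and Sp specificity. Here prevalence is about 2%. With 95% sensitivity and near-perfect specificity, the fraction is 0.1%, or one woman among the 980 negatives. Even 80% sensitivity gives only about four.

The answer would differ in a cohort where two-thirds were infected. There, the same test would leave about 9% of negatives infected, since a swab can miss organisms however good the assay's detection limit. Reads in negative women could then mostly represent real infections, calling for qPCR on separate specimens and reclassification of confirmed cases.

This survey has no such pool of missed infections. One to four women cannot account for 85 libraries, so the ordinary reading of contamination or cross-talk is appropriate. Proceed as usual.

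1. Keep the clinical results as the group labels. An occasional missed infection will have little influence among 980 controls.

2. Locate the source of the stray reads. Inspect the blanks, and see whether affected libraries share plate neighborhoods, extraction batches or indexes with the high-burden samples.

3. Apply the laboratory's normal background filter consistently to all libraries. Repeat any batch with substantial carryover, because other taxa may have traveled with the chlamydial reads.

4. Keep all twenty positive women in the infected group, including any without chlamydial reads. Community sequencing often fails to detect a true infection.

5. Run the planned comparison, and report the prevalence, the filter and the number of libraries affected.

The calculation cannot certify each woman as uninfected, but it gives no reason to delay the analysis for wholesale retesting.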